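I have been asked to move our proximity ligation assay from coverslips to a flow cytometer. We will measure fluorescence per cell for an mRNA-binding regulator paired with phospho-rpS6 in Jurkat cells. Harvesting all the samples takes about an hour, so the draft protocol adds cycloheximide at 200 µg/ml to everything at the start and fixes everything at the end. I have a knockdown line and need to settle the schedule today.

That hour in drug is what I need to change. I would be assuming that the regulator stays put because the ribosome does, yet a long, strong block can reduce this signal. A cytometer would register the loss just as a microscope would. Switching to emetine is no safe fix, since it can do the same.

I will stagger the samples so that each gets 100 µg/ml cycloheximide for 15 minutes at 37 °C and goes promptly into fixative. Each batch needs a vehicle tube and a knockdown tube. From mean fluorescence, I will calculate (treated − knockdown)/(vehicle − knockdown), aiming for about one.

I also need parallel lysates for phosphorylated and total eIF2α, because increased phosphorylation would point to initiation arrest. That is a warning marker, and I cannot assume it causes signal loss. Blotting the regulator and phosphorylated and total rpS6 will cover epitope changes.

These conditions come from a single protein in another cell line. If either signal or eIF2α shifts, I will cut the exposure or simply fix without drug.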